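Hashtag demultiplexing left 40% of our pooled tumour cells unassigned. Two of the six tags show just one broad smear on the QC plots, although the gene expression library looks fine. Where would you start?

I would start by checking whether the unassigned cells are mostly those two samples, since two of six would account for about 33%. Plot each tag's raw counts on a log scale, and compare the cells assigned per tag with the numbers pooled.

Weak staining is likeliest if those tags have low counts in otherwise healthy cells. Tumour cells can lose the hashtag targets, particularly MHC class I, and digestion can strip epitopes. If immune cells label well but tumour cells don't, use lipid tags next time. If all cell types are weak, titrate fresh antibody.

High counts of those tags everywhere, including empty droplets, point instead to carryover or tagged debris. Use Fc block, spin down antibody aggregates, wash three times, enrich live cells, and pool just before loading. If all six tags have few counts, sequence the hashtag library deeper.

For this dataset, remove poor-quality cells and rerun with demuxmix or hand-set thresholds. If the samples come from different patients, genotype demultiplexing with souporcell or Vireo is your best rescue, though naming the two failed samples needs reference genotypes or residual tag enrichment. Otherwise, keep the four clean samples and avoid assigning the rest by elimination, as they will include poorly labelled cells from all six.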